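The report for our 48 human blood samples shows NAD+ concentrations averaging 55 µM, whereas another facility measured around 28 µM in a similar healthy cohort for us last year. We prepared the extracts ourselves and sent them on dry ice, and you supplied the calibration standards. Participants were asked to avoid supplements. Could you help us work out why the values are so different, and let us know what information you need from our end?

A difference this close to twofold makes us suspect a calculation or calibration mismatch first, although sample handling could also explain it. Your average is somewhat high for unsupplemented whole blood, but published values vary by method, so we cannot yet say which result is more accurate.

We would investigate in this order:

1. A dilution factor may have been applied twice, or the blood volume entered incorrectly. We will trace a few results from peak area to final concentration against your protocol. Reporting per volume of red cells rather than whole blood would also roughly double the values. Either needs only a recalculation.
2. Our standards may have been weaker than labelled, or diluted differently from the samples. We will check the stock by absorbance at 260 nm and against an independent standard, confirm that samples and calibrators had matching internal standard levels, and recalibrate if necessary.
3. Last year's samples may have lost more NAD+ before extraction. Thawing blood before its enzymes are inactivated can cause substantial losses, and extraction methods differ in recovery.
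4. If your extracts were water eluates of dried blood spots, NAD+ can double during storage at −20 °C, probably because enzymes remain active. The rise is too variable to correct, so we would need new samples or spare spots with validated storage, with two volumes of acetonitrile added to the eluates before freezing.
5. The cohorts may differ, although this is less likely to double the average. Undeclared supplements would usually produce a few high results rather than a general shift.

Please send us both years' extraction protocols, including blood, solvent and final volumes, any drying or dilution steps, and when internal standard was added. We also need the sample type (including any card used), anticoagulant, time to extraction, storage history (including the extracts' solvent, temperature and time frozen) and details of how you handled our standards, if you prepared them. Last year's report with individual values, and any haematocrits, would help too.

If the records do not explain it, we suggest that both facilities measure six to ten of your extracts and a shared standard. A persistent gap would point to measurement, while agreement would point to preparation, storage or the cohorts. Meanwhile, please keep all remaining material at −80 °C and avoid pooling the two datasets. Comparisons within your 48 samples should remain valid if the cause is a constant factor.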